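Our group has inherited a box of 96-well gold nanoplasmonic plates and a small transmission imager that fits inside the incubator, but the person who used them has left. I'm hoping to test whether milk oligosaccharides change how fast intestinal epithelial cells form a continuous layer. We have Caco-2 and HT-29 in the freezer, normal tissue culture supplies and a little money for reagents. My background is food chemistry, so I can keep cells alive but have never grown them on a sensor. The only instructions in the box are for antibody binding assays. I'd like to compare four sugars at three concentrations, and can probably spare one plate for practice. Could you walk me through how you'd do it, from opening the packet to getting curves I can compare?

I'd use Caco-2, which forms better monolayers than HT-29, and spend the practice plate choosing a coating and seeding density.

1. Unless supplied sterile, treat wells with 70% ethanol for 15 minutes and rinse with sterile water, testing a few first. Never touch the gold.
2. Coat wells, including blanks, with 50 µL of 100 µg/mL polyethyleneimine (PEI) for two hours at 37 °C. Rinse twice with sterile water, since free PEI is toxic. Its positive charge holds cells near the gold, strengthening the signal. Results vary between labs, so check against bare gold and collagen I (50 µg/mL for an hour, rinsed with PBS).
3. Fill the perimeter with PBS and record a baseline in warm medium.
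4. Try 20,000 cells per well in 100 µL, plus 30,000 for comparison, as lighter seeding can give sparse signals. Rest the plate for 30 minutes before incubating.
5. Image every 30 minutes for four days, feeding every two. Choose the density reaching confluence around day three, confirmed by microscopy.
6. For the experiment, add filter-sterilised sugars after four hours' attachment, at 0.5, 2 and 5 mg/mL in triplicate. Include untreated, lactose and cell-free sugar controls, since sugars shift refractive index. Keep some collagen wells, as PEI might bind sialylated sugars or mask effects.
7. Subtract matching blanks and compare time to half plateau across three independent runs.

The signal reports coverage, so confirm any barrier claims with transepithelial resistance.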